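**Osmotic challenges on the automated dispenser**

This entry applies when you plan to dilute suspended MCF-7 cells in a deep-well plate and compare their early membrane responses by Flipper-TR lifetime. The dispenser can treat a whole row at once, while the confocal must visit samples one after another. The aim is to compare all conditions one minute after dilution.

Suspended MCF-7 cells stained alive retain a longer lifetime after hypoosmotic shock when fixed in paraformaldehyde before recovery. The difference likely reflects membrane tension at fixation. Sequential live imaging would catch each well at a different stage.

1. Load living cells with 1 µM Flipper-TR for 40 minutes at 37 °C, so the probe is present before the challenge.
2. Prepare trial wells in 1× and 0.5× PBS, and image half of each live while fixing the other half. Continue only if swelling raises both readings, since fixation could distort the comparison.
3. Program paraformaldehyde addition, to 4% final, one minute after dilution. This interval matters most, as recovery removes the signal.
4. Fix all wells, including undiluted controls, for 15 minutes at room temperature and wash twice in PBS, so processing is matched.
5. Mount on poly-L-lysine to keep cells still. As precautions, omit detergent and image soon.
6. Fit equatorial membrane decays with two exponentials, always taking the photon-rich component for consistency.
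7. Leave out conversion to tension units, which the osmotic pair cannot provide. Report each well relative to its fixed control.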